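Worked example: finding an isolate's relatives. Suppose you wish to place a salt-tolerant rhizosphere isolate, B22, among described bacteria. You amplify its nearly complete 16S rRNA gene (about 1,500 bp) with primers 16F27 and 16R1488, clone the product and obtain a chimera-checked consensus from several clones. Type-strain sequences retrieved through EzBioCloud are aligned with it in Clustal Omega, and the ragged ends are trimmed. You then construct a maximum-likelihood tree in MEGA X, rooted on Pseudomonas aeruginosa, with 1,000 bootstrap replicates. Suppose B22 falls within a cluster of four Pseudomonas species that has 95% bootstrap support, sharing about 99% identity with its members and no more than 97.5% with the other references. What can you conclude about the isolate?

I first ask whether the grouping could be a product of the tree-building method. Bootstrapping tests consistency across sites under one method, so 95% support does not exclude that. However, the raw identities point the same way. B22 differs from the cluster members at roughly 15 positions and from the other references at 37 or more. Another algorithm might shuffle the very short branches within the cluster, but it is unlikely to overcome that gap and move B22 elsewhere. Rooting on Pseudomonas aeruginosa sets the direction of the tree without creating this closeness.

I then consider how much the gene can resolve. Distinct Pseudomonas species often share more than 99% of their 16S sequence, and a consensus can conceal small differences among gene copies. An identity of 99% is therefore compatible both with membership of one of these species and with an undescribed close relative.

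I conclude that B22 is a Pseudomonas belonging to this well-supported cluster, and that those four species are its closest described relatives among the references compared. I would report it as Pseudomonas sp. B22. Assigning a species would require genome comparison with the four type strains, using boundaries of about 95–96% average nucleotide identity or 70% digital DNA–DNA hybridisation.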